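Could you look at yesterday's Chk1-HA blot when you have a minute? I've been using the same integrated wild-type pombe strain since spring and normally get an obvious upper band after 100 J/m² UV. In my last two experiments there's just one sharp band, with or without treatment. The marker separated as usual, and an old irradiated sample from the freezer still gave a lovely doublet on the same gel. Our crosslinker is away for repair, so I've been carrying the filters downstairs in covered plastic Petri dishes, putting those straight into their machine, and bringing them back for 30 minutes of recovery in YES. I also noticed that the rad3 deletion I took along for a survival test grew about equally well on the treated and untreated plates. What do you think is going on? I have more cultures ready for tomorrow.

Your cells almost certainly aren't getting the UV, most likely because the lids are on. Ordinary plastic Petri dish lids block essentially all 254 nm light, while the crosslinker's sensor sits outside the dish and registers a full dose. The rad3 deletion is the giveaway, since 100 J/m² should kill nearly all of it. Your frozen doublet shows that the gel and detection are fine.

In order of likelihood, I'd check these:

1. The lids are shielding the cells. Carry the dishes covered, then remove the lids for exposure, with the filters cell side up and excess medium drained, since YES also absorbs UV.
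2. The machine has the wrong bulbs. Crosslinkers can also take 302, 312 or 365 nm tubes, which do far less damage at this dose. Check the labels for 254 nm.
3. The setting or output is wrong. You need 10 mJ/cm², which is 0.010 J/cm², or 100 on a display in units of 100 µJ/cm². Use energy mode, since your old exposure time won't transfer, and check that all the tubes light.

Tomorrow, split one wild-type culture into untreated, lid on and lid off samples, taking all three downstairs and recovering for 30 minutes as usual. Run them beside the frozen positive. A doublet only with the lid off settles it. Expose spotted dilutions of wild type and the rad3 deletion the same way for independent confirmation in two to three days. If the bulbs and units check out, I'd go ahead with your real samples too, uncovered.

If there's still no shift, measure the output with a UVC meter or borrow another germicidal lamp and calibrate it against your earlier survival results. An aliquot treated with 0.05% MMS for an hour would also confirm that these cultures can phosphorylate Chk1. Repeat anything else irradiated in those two sessions, including the survival tests.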